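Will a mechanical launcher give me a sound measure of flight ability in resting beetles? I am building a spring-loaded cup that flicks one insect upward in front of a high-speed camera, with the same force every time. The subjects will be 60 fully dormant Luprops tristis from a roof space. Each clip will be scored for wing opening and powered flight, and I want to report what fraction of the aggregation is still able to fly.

You could end up calling a flight-capable aggregation flightless, with excellent video to support the mistake. Your launcher delivers a toss, and fully dormant L. tristis do not fly when tossed. They do fly en masse from a wet tile. They are probably escaping the wetness, but it is also possible that the tile just allows time to rouse. A more repeatable flick supplies neither.

Point the camera at an earthen tile set in a plastic tray, clear of the walls. Pour in water until the tile is half covered and its exposed surface is surrounded. Put 20 randomly collected beetles on it and let them stay or go. As no standard wait exists, film a pilot and set your cutoff well past the slowest takeoff.

Give the number flying out of the number tested, and label the remainder "no flight seen", because some may be capable. If none leaves, try the apparatus with active beetles and dissect the dormant ones before blaming their muscles. Take your reported fraction from the tile.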